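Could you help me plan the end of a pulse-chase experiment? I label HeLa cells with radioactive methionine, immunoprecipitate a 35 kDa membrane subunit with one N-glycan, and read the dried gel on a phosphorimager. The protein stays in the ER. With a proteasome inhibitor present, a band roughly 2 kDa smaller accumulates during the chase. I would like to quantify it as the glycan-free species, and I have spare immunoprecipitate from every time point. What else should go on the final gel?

Add two lanes of your pulse sample, one digested with Endo H and one with PNGase F, directly beside each other. A drop of roughly 2 kDa fits either complete removal or trimming to a stub, so you need to know whether your gel separates those outcomes.

Endo H leaves one GlcNAc, and PNGase F leaves none. You might expect a 203 Da difference to be invisible, but mobility also reflects SDS binding, shape and charge. A membrane protein of this size can run visibly higher with that one sugar, whether you detect it by antibody or by radioactivity.

1. Use the earliest time point, which should be high-mannose, and elute it in 1% SDS. Try room temperature if boiling aggregates the subunit.
2. Divide it into untreated, Endo H and PNGase F portions. Add excess nonionic detergent before PNGase F, which SDS inhibits, and digest to completion.
3. Load them in that order, followed by the chase sample. Balance the counts to get thin bands of similar intensity.
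4. Look for three heights: untreated highest, Endo H clearly lower, and PNGase F slightly lower again. Repeat the run. Unless the last two separate reproducibly, this gel cannot justify the label "glycan-free".
5. If they separate, compare your chase band with both. Alignment with the PNGase F product supports complete deglycosylation, whereas a slightly higher position suggests remaining sugar.
6. Treat some chase sample with PNGase F too. If the smaller band drops, it still carried N-glycan. An unchanged band is inconclusive, since a lone GlcNAc resists the enzyme and small changes may be unresolved.

Support for single-sugar resolution is limited and qualitative, which is why step 4 matters most. PNGase F also turns the glycosylated asparagine into aspartate, which may contribute to the gap. Identifying any remaining sugar would take mass spectrometry on unlabelled material.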